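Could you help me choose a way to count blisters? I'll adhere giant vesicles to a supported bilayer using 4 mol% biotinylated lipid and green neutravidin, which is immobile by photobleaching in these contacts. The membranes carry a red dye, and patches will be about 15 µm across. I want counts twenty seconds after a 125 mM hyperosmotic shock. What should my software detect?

Your "immobile" describes unloaded bonds, but you're counting under load. Tests that make no demand often miss what demand reveals. Liver cancer cells can shrug off toxic antisense drugs in glucose, probably because they hardly need their mitochondria, yet succumb in galactose. Bleaching is similarly lenient, and trusting it would lead you to discard a useful channel.

Have the software find dark holes in green. Blisters stretch bonds, propelling them aside intact much more powerfully than diffusion does. With your crowding, tune it for small, closely spaced holes near the perimeter, without bright rims. Accept those matching red domes, and compare total background-subtracted green signal before and after. It should hold steady, apart from photobleaching.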